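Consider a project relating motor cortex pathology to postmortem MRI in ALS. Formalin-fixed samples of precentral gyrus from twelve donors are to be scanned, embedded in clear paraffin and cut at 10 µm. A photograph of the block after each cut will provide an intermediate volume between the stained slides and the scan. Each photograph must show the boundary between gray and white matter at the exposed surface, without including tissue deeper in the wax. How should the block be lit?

Raise the lamp a few degrees from Brewster's angle while leaving the camera and polarizer in place. Exact alignment is the natural choice for excluding buried tissue, but in paraffin-embedded human neocortex it produces weak contrast and prominent vertical stripes. The small offset makes the cortical boundary easier to see.

Begin by finding the reference position. Brewster's angle is arctan(n), which is 57° for paraffin with a refractive index of about 1.54. Place the camera and lamp on opposite sides of the block, each at that angle from the surface normal. Fit a linear polarizer before the lens and orient it to pass the s-polarized reflection.

Next, lift the lamp in small steps, aiming it down at the face. Inspect a margin where the gyrus slopes beneath the wax, and stop at the first position that gives clear contrast without showing the submerged part. Disappearance of the stripes is a poor stopping rule, since an offset large enough to erase them can also reveal tissue that has yet to be cut.

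The offset reverses the brightness order of gray and white matter. Assign the two by anatomy, following the cortical ribbon around its white matter core. Hold the illumination steady for the whole series, and review intensity thresholds whenever the lamp is moved.

The improvement might arise because the polarized surface reflection overwhelms light from the tissue at exact alignment. It might instead be a matter of directing ordinary glare away from the lens, with Brewster's angle playing no special part. Both accounts call for the same adjustment.

Some stripes, which could be marks from the knife, persist. One option for reducing them is to process the images by column normalization and, separately, by Fourier masking, adding median filtering to each and retaining the cleaner version.

For these motor cortex blocks, use the lowest lamp offset that shows the boundary clearly, and tolerate the remaining stripes.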